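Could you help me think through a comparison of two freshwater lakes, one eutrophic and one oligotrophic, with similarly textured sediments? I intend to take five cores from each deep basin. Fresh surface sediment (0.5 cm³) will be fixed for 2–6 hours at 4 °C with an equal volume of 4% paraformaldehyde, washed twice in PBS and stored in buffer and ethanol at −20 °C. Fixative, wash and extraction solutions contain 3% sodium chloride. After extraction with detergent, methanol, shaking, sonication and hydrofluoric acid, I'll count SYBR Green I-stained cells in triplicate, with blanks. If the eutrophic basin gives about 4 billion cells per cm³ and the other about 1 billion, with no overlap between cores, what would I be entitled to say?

What I'd actually be counting is cell-shaped objects holding enough nucleic acid to fluoresce, whether or not they were alive. Could 3% salt make freshwater cells vanish from that count? It is hypertonic, so I'd expect shrinkage rather than bursting, and a shrunken cell still stains. The sediment also dilutes the salt during fixation, and later exposures act on fixed cells. To create a fourfold gap, the oligotrophic samples would have to lose three quarters of their cells beyond any shared loss, which I find implausible.

Could minerals or organic debris mimic or hide cells? Reagent blanks wouldn't show that, but hydrofluoric acid reduces mineral interference, and similar textures suggest comparable recovery. If the lakes really had equal abundance, I'd expect overlapping counts, unless about three quarters of the eutrophic objects were debris mistaken for cells. That seems unlikely with normal shape and colour criteria.

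I'd say you can report roughly four times as many cells per cm³ in this eutrophic basin's surface sediment, consistently across cores. That fits a greater organic supply, although one lake of each type cannot establish trophic status as the cause, and the counts describe abundance rather than activity.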